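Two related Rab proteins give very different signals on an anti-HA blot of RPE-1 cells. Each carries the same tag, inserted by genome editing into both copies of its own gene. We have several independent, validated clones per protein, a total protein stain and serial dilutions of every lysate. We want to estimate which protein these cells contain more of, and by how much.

Start from what produces a band. Within the linear range, background-subtracted signal S equals k × L × P, where k is detection efficiency, L is lysate loaded and P is protein abundance. A shared tag makes k approximately equal, provided that both proteins transfer similarly.

With transfected plasmids, P also reflects how the vector suits each coding sequence. That contribution need not cancel even in a shared backbone, so one would compare both proteins in a second vector with another 5′ untranslated region before calling a gap intrinsic.

Here, however, each protein comes from its own chromosomal gene. No expression vector contributes to P, and the native promoters and untranslated regions belong to the biology being measured. The ordinary calculation therefore holds:

P(A) / P(B) = [S(A) / L(A)] / [S(B) / L(B)].

Choose dilutions at which both bands respond linearly, take L from the total protein stain, and calculate the ratio across independent clones. Report it, with its uncertainty, as the relative abundance of the tagged proteins in these cells.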